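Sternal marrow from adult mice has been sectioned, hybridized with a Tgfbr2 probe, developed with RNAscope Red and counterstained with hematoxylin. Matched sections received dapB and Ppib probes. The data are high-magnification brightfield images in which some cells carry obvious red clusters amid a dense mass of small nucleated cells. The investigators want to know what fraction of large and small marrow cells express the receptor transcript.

The usual estimate divides visibly red cells by all cells, which assumes that a dot is equally visible everywhere. In marrow that assumption is unsafe.

A brightfield image records the light left after absorption. Both hematoxylin and the red precipitate absorb, so a small dot over a dark nucleus offers little contrast. A large cluster in roomy cytoplasm offers plenty.

Suppose a class contains N cells, of which P carry signal, and a fraction m of those are obscured. Brightfield reports (1 − m)P/N. Since m is likely greatest in small, weakly expressing cells, expression appears too restricted. Counting more fields cannot remove this bias.

We therefore need another source of contrast, and the precipitate provides one by fluorescing. Photograph each field in brightfield, then through a TRITC/Cy3 filter. Expose for weak dots and take a shorter frame wherever clusters saturate.

Fluorescence brings its own background, so image dapB identically and distrust diffuse or green-channel signal from bone and red cells. Choose intensity, size and dot-count thresholds that admit fewer than 1% of dapB cells.

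Dots carry no boundaries, so overlay the frames, outline cells in brightfield and count in fluorescence. Leave border dots unassigned. Only a cell below the fluorescence threshold, with Ppib confirming RNA preservation, counts as "not detected."

Now score the same cells both ways. If F are positive in fluorescence and U of those are negative in brightfield, the positive fraction is F/N and m is estimated by U/F. Repeat for each class and with slightly altered thresholds.

Present both views with controls, keeping percent positive apart from brightness, which amplification makes only approximate. Finer lineage assignments require markers.

This reasoning does not supply a value for m. Existing support is qualitative, covers one transcript and does not validate the scoring safeguards, so measure m on these sections.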